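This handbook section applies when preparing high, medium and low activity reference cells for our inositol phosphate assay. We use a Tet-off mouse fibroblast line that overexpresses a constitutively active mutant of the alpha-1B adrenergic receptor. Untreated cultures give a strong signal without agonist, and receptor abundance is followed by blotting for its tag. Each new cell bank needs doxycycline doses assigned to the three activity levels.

1. Assign doses from measured signaling, because band intensity can badly understate activity. Highly active receptors can behave as though they have a large reserve. The rule of thumb for US28 is half the signal at a tenth of the protein, but it is loosely established and our receptor needs its own curve.
2. Test zero and 1–1000 pg/ml doxycycline, adding doses where protein falls sharply. Signal may decline little until most of the receptor is gone.
3. Blot parallel cultures with a lysate dilution series and multiple exposures, since the useful doses may give very faint bands.
4. Divide inositol phosphate counts by total incorporated label to correct for labeling differences.
5. Obtain background from receptor-negative fibroblasts, because leaky expression can signal even when no band is visible.
6. Plot (treated − background)/(untreated − background) against relative protein. Interpolate the expression needed for each activity level, and select the matching doses.
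7. Run a lithium chloride time course, because substrate depletion could flatten the high reference.
8. Use receptor-free cells for any zero standard, as full repression cannot guarantee silence.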